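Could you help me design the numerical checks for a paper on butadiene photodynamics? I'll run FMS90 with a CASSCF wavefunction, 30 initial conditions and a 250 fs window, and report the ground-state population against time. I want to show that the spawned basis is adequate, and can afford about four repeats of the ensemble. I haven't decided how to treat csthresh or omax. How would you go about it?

Start by asking how many decisions each setting controls. A threshold with one job can often be relaxed until the answer stops moving. A threshold that candidates must exceed at one stage and stay under at the next has no such limit, because easing either stage makes the other stricter.

Your csthresh is the first kind, and converges as it decreases. Set it from low-threshold pilots so that spawning starts at the onset of each coupling peak. But omax is the second kind. Sweeping it upwards could deprive butadiene of useful children and delay the ground state's recovery, which you might then present as the large-basis limit. How sensitive this molecule is will have to be checked.

The reason is that FMS90 accepts a child only if its overlap with the parent is greater than omax at spawning, and its overlap with existing functions is less than omax after back-propagation. Around 0.9 the first requirement can suppress transfer, and around 0.1 the second can. Run production at 0.5 and spend two repeats on 0.4 and 0.6, keeping the same 30 initial conditions. If the curves disagree, count accepted spawns and identify the rejecting test. If they agree, describe the result as stable over omax of 0.4 to 0.6.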